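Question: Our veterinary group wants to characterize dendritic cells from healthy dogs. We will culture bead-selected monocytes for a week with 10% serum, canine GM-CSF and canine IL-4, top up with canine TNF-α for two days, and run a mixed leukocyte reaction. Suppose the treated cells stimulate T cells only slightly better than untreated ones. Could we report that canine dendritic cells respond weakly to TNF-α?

Best answer: Consider what else will be in the well during the test. You are assessing a stimulus on top of the factors used to make the cells. A factor that drives one step of development sometimes brakes the following step, and a restrained response looks just like a limited capacity to respond.

The possible brake in your wells is IL-4. When human monocyte-derived dendritic cells are matured with TNF-α alone, keeping IL-4 diminishes T cell stimulation, CCR7 and chemotaxis. That doesn't establish the same for dogs, but it means you might publish an effect of your medium as a trait of the species. You could claim only a weak response in the presence of IL-4.

Human cells should be washed free of IL-4 and matured with just GM-CSF and TNF-α, since even 1 ng/mL of carryover reduces CCR7. Test that approach on yours. Gather the cells, floaters too, and wash them three times in abundant cytokine-free RPMI. Give fresh medium with serum, GM-CSF and TNF-α for 48 hours. The human amounts are 1000 U/mL and 20 ng/mL respectively, though canine reagents may need titrating. From each dog, also prepare an immature control and a matured sample with IL-4 restored. If IL-4 is responsible, the sample matured without it should be the stronger stimulator.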